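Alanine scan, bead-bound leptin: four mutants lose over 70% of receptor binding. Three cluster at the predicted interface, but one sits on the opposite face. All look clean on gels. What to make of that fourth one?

Most likely the fourth mutation affects folding or presentation on the bead, so I wouldn't call it a contact yet. A clean gel shows purity and size, but says little about conformation. Look at the residue in the structure: if it's buried, packs between helices or caps one, alanine could disturb the binding face from a distance. If it's an exposed lysine and you couple through amines, altered loading or orientation becomes more likely. Replacing other residues, perhaps especially arginine, may also change amine coupling by altering nearby lysine reactivity or how the protein approaches the bead, so unchanged lysines don't rule this out.

There is also a real biological possibility. Leptin uses site II for high-affinity binding and site III to recruit another receptor chain, so check the position against the receptor complex structures. Losing a secondary contact could reduce avidity, especially with dimeric receptor-Fc, although site III mutations typically impair signalling much more than binding.

The quickest discriminator is to let soluble mutant and wild type compete for receptor against wild-type beads, including one interface mutant as a control. Normal competition points to a bead artefact, which you can address by matching loading or, to control orientation too, attaching every variant and wild type through the same single biotin tag. If competition is weak, check size exclusion and thermal stability, and try a more conservative substitution if either looks abnormal.

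If it's well folded and still binds poorly, follow up with monomeric receptor binding and a STAT3 assay. Give the other three the same competition and folding checks before calling them contacts, too.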